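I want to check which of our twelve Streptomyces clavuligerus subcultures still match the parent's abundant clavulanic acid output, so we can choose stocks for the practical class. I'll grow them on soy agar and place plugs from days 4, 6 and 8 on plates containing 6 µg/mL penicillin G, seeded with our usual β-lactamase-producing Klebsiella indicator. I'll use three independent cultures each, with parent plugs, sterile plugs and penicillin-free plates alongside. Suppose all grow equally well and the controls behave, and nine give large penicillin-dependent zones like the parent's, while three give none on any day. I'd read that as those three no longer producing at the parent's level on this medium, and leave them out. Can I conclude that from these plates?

Let's think about what could give a blank plate from a good producer. Poor growth could, but yours all grew equally well. You could miss a production peak, since clavulanic acid breaks down, but you sample across days 4 to 8 in three independent cultures. A stock that produced only outside that window wouldn't be matching the parent anyway.

Could the penicillin have gone off, or the indicator's β-lactamase have overwhelmed the inhibitor? Either would also remove the parent's zones, and those are large. The sterile plugs show that the lawn tolerates 6 µg/mL penicillin alone, while the penicillin-free plates show that the zones aren't simply due to another antibiotic, such as cephamycin. Another β-lactamase inhibitor might contribute to a positive zone, but it wouldn't explain a missing one.

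Then there's the question of how big a difference you're seeing. In a diffusion assay, zone size changes roughly with the logarithm of the amount in the plug. Halving the output should therefore shrink a large zone rather than erase it, and small differences in plug thickness would do less still. Going from a large zone to nothing, in all nine culture-and-day combinations for each stock, points to a substantial drop.

That same compression means the nine positive stocks needn't have identical titres, and the three negatives might still make a trace, or do better on another medium. But you're only claiming that they fall short of the parent on soy agar, and what the class needs is a dependable zone, which you have tested directly.

So yes, you can conclude that those three no longer produce at the parent's level on this medium. Leave them out and choose your class stocks from the other nine.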